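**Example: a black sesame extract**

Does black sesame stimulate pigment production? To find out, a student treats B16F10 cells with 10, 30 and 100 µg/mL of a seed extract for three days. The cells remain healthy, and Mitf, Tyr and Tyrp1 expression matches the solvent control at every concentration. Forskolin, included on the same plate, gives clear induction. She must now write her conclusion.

She can conclude only "no induction alone, potentiation untested". Her cultures lack keratinocyte signals, leaving an amplifier nothing to amplify, whereas forskolin works without them.

She should find the highest αMSH dose that does nothing by itself, starting around 0.2 nM, and repeat each extract concentration with and without it. At 72 hours, she should compare the combination with that αMSH dose alone. Induction confined to the combination identifies a potentiator. Keratinocyte co-culture is an alternative, though possibly less sensitive. How often such negatives reverse is unknown, so the retest must decide.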